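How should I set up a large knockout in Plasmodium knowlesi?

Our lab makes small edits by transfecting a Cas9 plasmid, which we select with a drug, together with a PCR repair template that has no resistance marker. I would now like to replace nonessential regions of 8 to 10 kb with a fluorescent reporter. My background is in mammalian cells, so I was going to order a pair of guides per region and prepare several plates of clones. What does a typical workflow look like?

Make each homology arm 800 bp or longer. Then pick one good guide inside the region, no more than 5 kb from either arm, and try that before ordering a pair.

Mammalian experience overstates the cost of distance here. Plasmodium has no canonical end joining, so cut parasites generally use the template or die, which probably explains why edits stay common among survivors. With both arms 5 kb out, plan on around half being edited. Shortening the arms to 400 bp can cost you about three quarters of that.

Assemble the template by nested PCR, adding one arm at a time, and switch to a plasmid above roughly 6 kb. Once the culture recovers, usually in two to three weeks, score the fluorescent proportion, p. A junction band cannot supply this number. Picking ln(0.05)/ln(1 − p) clones gives a 95% chance of a hit, so a dozen is normally ample. Test each for both junctions and absence of the old sequence.

Support across loci is thin, so check p for every region. Knockouts that grow slowly may need earlier cloning.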